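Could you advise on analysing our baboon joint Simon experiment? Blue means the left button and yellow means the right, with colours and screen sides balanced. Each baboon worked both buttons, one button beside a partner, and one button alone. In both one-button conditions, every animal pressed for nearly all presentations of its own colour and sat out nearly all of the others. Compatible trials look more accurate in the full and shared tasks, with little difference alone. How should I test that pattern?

Go ahead with the standard comparison. A flat solo result is misleading when animals carry over a two-choice habit and hit their remaining button on every trial, since that yields 50% at both compatibility levels. Your baboons let the other colour pass, so they already treat the task as go/no-go and need no retraining.

Fit a binomial mixed model to trial-level correctness, with compatibility, condition and their interaction as fixed effects. Include a random intercept for animal, and random slopes if the data support them. Report each condition's compatibility effect with its interval, then the joint-minus-solo contrast. That contrast answers your question, whereas significance in one condition and its absence in another would not. Put absolute accuracy and the response rates for each colour alongside it.

A reliably larger joint effect can be read as a real difference between the conditions. Attributing it to representation of the partner's actions still takes a matched nonsocial control, because a neighbour can serve as a spatial landmark. Results in this field vary by lab, so plot each baboon separately to see how consistent yours are.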